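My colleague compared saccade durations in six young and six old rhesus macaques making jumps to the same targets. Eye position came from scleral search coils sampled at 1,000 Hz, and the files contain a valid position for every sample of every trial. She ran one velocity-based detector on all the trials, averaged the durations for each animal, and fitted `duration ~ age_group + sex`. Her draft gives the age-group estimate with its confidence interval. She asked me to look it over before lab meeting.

The coil traces are unbroken in all twelve animals, so every saccade was recorded from beginning to end. Her model is appropriate as written.

Completeness is worth checking because camera-based trackers can briefly lose the pupil, and they may do so more often in one group. Those gaps can cut short, divide or delete saccades, with long movements most at risk. The less well tracked group can then seem to have briefer saccades even though every recording passes quality control. With such data, I would ask for a second fit that includes each animal's percentage of invalid samples as a continuous covariate.

A coil does not need a view of the pupil, and here that percentage is zero for everyone. Missing samples cannot have contributed to an age difference, and a column of zeros has no slope to estimate. She should present the estimate and interval she already has, keeping the animal as the unit of analysis, and state in her methods that no samples were lost.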